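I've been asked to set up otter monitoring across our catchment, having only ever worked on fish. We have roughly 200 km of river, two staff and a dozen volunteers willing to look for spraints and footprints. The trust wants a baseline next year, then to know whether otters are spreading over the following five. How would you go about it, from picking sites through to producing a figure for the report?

I'd run a repeat spraint survey at fixed sites and report the proportion used by otters. One otter can cover tens of kilometres, so signs tell you about distribution rather than numbers.

1. Pick about 50 sites, roughly 4 km apart, spread across main river and tributaries from a random start. Shift them to bridges for access, and include reaches with no otter records, since that's where spread will show.

2. Spend a day training everyone, especially on telling otter from mink. Spraint smells musky and sweetish, whereas mink scat is foul. Arrange landowner permission, work in pairs and keep clear of holts.

3. Search up to 600 m of bank per site, the standard survey length, checking ledges, boulders, roots and confluences. Record blanks, search time, observer and water level, and photograph signs with a scale for staff to verify. Log spraints and footprints separately, grading each find as certain (verified fresh spraint or a clear print) or doubtful (weathered remains or a smudged print).

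4. Visit each site three times within about eight weeks at low flows, rotating observers. That's 25 surveys per volunteer pair. Wait a week or so after spates, which wash signs away.

5. Repeat annually with the same sites, season and effort. If volunteers drop out, cut to two visits before dropping sites.

6. Fit an occupancy model, for example with unmarked in R. The repeat visits correct for missed signs, much as repeat electrofishing passes account for catchability. Mistaken records can look like spread, so run it with and without doubtful finds. If the results differ much, get help giving each sign its own true and false detection probabilities, anchored by the certain finds, though 50 sites may be too few to estimate them well.

7. Report the estimated percentage of sites used, with its 95% interval, alongside the raw percentage and a map. In later years, add the trend and map gains and losses.

Expect a baseline interval of around 15 percentage points either way, and warn the trust now that only substantial spread will be detectable.

Check local records and try ten bridges this year. If nearly all have spraint, there's little spread left to measure, so put more sites in the headwaters. If the trust really wants numbers, you'll need DNA genotyping of fresh spraint, which costs considerably more.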